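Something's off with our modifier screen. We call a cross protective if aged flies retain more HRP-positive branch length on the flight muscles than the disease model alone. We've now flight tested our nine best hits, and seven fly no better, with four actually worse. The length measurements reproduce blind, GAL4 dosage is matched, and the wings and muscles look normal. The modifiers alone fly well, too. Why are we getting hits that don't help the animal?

Your screen is probably selecting for branch growth or persistence rather than working synapses. HRP labels neuronal membrane whether or not it transmits, and flight muscle arbors often hold their length or grow as their synapses deteriorate. The measurement can therefore be reproducible and still reward the wrong thing.

1. The extra length may be sprouting or empty branches, which is my best bet. Stain for Synapsin and postsynaptic dPak with HRP, and score the fraction of boutons carrying each. Identify boutons by HRP alone, or you will miss the empty ones. Alternatively, stain for Brp and a glutamate receptor subunit, and count apposed sites per muscle fiber. Avoid dividing by branch length, since you selected on it.
2. The modifiers may cause developmental overgrowth in the disease background. Compare day 3 with aged flies. If branches start longer, score the change with age or induce expression in adults with GAL80ts.
3. Synapses may remain but fail, or the defect may lie upstream. Record flight muscle responses to giant fiber stimulation, including 100 Hz trains, then stimulate the motor neurons directly to locate the failure.

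Start by staining the two better fliers, two of the worse ones, the disease model and background-matched wild type at both ages, since length can change in either direction depending on genotype and background. If the markers track flight, adopt them as your structural readout. If they don't, move to recordings.

Make flight the first filter from now on, and retest some rejected crosses, since real suppressors may have left length unchanged or even reduced it. Keep the four worse lines as candidate enhancers, because they are harmless alone.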